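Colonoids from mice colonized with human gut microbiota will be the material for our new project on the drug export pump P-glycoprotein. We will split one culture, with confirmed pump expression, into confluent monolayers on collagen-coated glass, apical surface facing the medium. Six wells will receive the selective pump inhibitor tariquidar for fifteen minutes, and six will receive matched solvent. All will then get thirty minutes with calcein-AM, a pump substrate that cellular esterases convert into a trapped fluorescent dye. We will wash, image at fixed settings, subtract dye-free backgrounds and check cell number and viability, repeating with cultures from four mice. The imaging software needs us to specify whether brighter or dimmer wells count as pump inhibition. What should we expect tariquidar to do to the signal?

Calcein-AM is essentially nonfluorescent and crosses membranes freely. P-glycoprotein intercepts it in the membrane and sends it back out before esterases can cleave it. Whatever escapes the pump becomes charged, fluorescent calcein and stays inside. If tariquidar blocks the pump, more precursor reaches the esterases during the thirty minutes, so more dye should remain after washing.

Could the geometry upset that logic? In a closed colonoid, the apical pump faces an enclosed lumen, and exported material collects inside the structure. Here, though, the cells form a confluent sheet with the apical surface facing the medium. Both drug and substrate reach the pump directly, and exported precursor is washed away. Fifteen minutes is also reasonable for a potent, membrane-permeable inhibitor whose effect is long lasting.

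Might other transporters interfere? Colonic cells can express multidrug resistance-associated proteins that export calcein itself. Those would operate in both sets of wells, since they come from one split culture, so they could shrink the difference but should not reverse it. Tariquidar can also inhibit the breast cancer resistance protein at higher concentrations, but that pump handles calcein-AM poorly. Does the human microbiota matter? It may alter how much pump the cells make, but expression is confirmed, and it would not change the direction of transport.

Could brightness change for reasons unrelated to pumping? Fewer cells, or dying ones with leaky membranes, would hold less dye, and the cell number and viability checks cover that. Matched solvent accounts for vehicle effects, while fixed settings and background subtraction keep the images comparable. Repeating across four mice will show whether the response belongs to more than one culture. None of these possibilities gives me a reason to expect a reversed signal.

Set the software to count brighter wells as pump inhibition and go ahead as planned. I am confident that tariquidar should raise intracellular fluorescence relative to solvent, although the size of the rise will depend on how active the pump is.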